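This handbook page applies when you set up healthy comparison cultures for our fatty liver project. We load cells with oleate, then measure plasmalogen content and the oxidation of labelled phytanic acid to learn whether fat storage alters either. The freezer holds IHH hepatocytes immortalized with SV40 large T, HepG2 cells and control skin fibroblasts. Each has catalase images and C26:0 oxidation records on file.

1. Exclude IHH as a healthy control. It lacks the PTS2 import receptor PEX7, so both project readouts start markedly low.
2. Stain thiolase alongside catalase, because the filed checks miss this fault. Diffuse thiolase beside catalase puncta signals failed PTS2 import. Include our IHH, since the evidence covers only one stock.
3. Run phytanic acid assays in HepG2 or fibroblasts, which import the necessary hydroxylase.
4. Run plasmalogen assays in fibroblasts. HepG2 levels can be very low, so accept it only after comparing dimethylacetal to methyl ester ratios with fibroblasts in one assay.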